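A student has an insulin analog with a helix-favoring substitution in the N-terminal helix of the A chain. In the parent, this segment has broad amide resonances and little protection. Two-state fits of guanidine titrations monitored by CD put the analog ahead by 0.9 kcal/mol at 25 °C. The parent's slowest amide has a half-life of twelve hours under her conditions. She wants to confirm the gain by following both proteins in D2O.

Ellipticity at 222 nm reflects every helix, while the slowest amides reflect only the last structure to open.

**How much core slowing should she expect?** She should plan for very little. The conversion exp(0.9/0.593) predicts about 4.6-fold, but that is a likely ceiling. Firming up a labile helix can displace a smooth, apparently two-state titration with little effect on the core.

**How should she collect the data?** Both proteins need the same timetable, with two-dimensional spectra concentrated between 3 and 36 hours and rates precise to about 5%. A few later spectra cover a large effect. Immediate one-dimensional spectra catch amides near the substitution, some of which may slow more. She should match the CD conditions and check for dimers.

**How should she interpret the rates?** She calculates PF = k_intrinsic/k_observed and, given EX2 exchange, takes RT ln(PF_analog/PF_parent) from the most protected amides as the global gain. A shortfall against CD suggests segmental stabilization. That explanation has limited support, so she should look for sharper lines, more helical shifts and slower proteolysis.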